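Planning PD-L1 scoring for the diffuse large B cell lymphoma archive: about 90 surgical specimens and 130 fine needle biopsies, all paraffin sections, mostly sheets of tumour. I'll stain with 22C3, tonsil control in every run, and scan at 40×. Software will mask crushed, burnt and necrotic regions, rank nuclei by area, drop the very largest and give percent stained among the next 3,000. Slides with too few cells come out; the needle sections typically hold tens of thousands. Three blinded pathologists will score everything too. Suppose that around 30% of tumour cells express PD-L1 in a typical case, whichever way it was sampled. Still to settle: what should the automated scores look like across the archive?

If the scores were wrong despite good tonsil staining, the likeliest unseen step would be cell selection. A fixed 3,000 cells is the top 10% of a 30,000-cell needle section but only 0.3% of a million-cell excision. Surgical scores therefore come from a more extreme size range, which could separate the specimen types if PD-L1 varied strongly with nuclear size. Nothing given suggests such a steep relationship, and both selections should consist mainly of large tumour cells.

Positive macrophages or merged nuclei could also enter the selection. Raising 30% to 40% would require about one selected cell in seven to be a uniformly positive contaminant. That could happen in occasional histiocyte-rich cases, but is unlikely to be typical of tumour sheets after damaged regions and the very largest objects are removed. The pathologists' scores, compared separately for each specimen type, would expose either bias.

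The automated scores should therefore centre near 30% in both surgical and needle specimens and broadly follow the pathologists. Counting error is roughly one percentage point, so the spread will mostly reflect real differences between cases, with some extra scatter from patchy expression in needle samples.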